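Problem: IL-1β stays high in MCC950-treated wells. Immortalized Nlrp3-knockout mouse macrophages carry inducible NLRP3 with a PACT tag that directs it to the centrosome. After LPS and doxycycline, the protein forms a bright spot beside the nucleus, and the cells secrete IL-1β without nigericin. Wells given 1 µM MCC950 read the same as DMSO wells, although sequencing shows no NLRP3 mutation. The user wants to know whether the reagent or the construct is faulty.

Most people first raise the dose or add it earlier, but even 10 µM given before expression may do nothing. MCC950 stabilizes the closed NACHT conformation, which forced clustering appears to loosen.

Change the inhibitor mechanism instead. Alongside MCC950, titrate oridonin (0.5–2.5 µM), RRx-001 (0.1–0.5 µM), CY-09 (1.5–6 µM) and G5 (0.3–1.25 µM). Dose 30 minutes before LPS and doxycycline, harvest about 11 hours later, and plot 100 × treated/vehicle for each construct.

Check your MCC950 stock on R258W and on nigericin-stimulated wild-type NLRP3. Discard any dose that inhibits a trimerized pyrin domain, since that effect lies outside the NACHT domain. Also make a Walker A mutant of the fusion to disable ATP binding.

If the other drugs work and the mutant is silent, the construct still signals through its NACHT domain. If neither drugs nor mutation matter, suspect that the tag simply brings pyrin domains together. Rely on these checks, because the conformational explanation is inferred and the evidence covers only a few engineered mouse fusions.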